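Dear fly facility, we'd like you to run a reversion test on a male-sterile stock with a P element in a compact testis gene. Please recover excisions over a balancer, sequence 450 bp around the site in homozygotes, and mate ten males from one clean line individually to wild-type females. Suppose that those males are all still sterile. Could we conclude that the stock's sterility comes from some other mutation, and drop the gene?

A reversion test depends on having put the gene back as it was, and this one verifies that only near the excision break. Errors of repair probably aren't limited to that neighbourhood. Wherever undoing one defect can create another out of view, a persistent phenotype has two explanations.

Your males might carry an unrelated sterile mutation, or they might have exchanged the insertion for a new lesion in the testis gene. All ten share one excision chromosome, so their agreement can't decide between these. You could end up abandoning the right gene.

An excision line with no P sequence remaining can contain an indel of only a few bases as far as 1–2 kb from the site. How commonly is unknown, so we'd add two things before drawing your conclusion.

We would sequence overlapping products over the full transcript, the promoter and at least 2 kb on both sides, about 5 kb for a small gene. Your original insertion stock and background strain would be read in parallel, and any new variant checked by another PCR.

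We would also cross the line to a deficiency spanning the gene. Fertile males carrying both chromosomes would support a mutation elsewhere. Sterility over the deficiency and over an independent allele would implicate this locus, and if the sequence were unchanged we'd then extend it outward to look for a regulatory lesion.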